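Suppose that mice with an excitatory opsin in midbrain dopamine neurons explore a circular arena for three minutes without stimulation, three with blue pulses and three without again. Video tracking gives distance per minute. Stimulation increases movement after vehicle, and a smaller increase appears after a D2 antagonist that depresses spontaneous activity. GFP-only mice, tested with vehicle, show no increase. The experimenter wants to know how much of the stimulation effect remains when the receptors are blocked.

Let Δ be light-on minus baseline distance per minute, kept in absolute units because low baselines inflate ratios. Under treatment t, light delivery and elapsed time contribute N(t), and opsin activation adds S(t). On average,

Δ(GFP, t) = N(t)

Δ(opsin, t) = N(t) + S(t).

The existing controls estimate only N(vehicle). Reading the drugged rise as S(drug) assumes that N(drug) is also zero, yet a drug can alter responses to light itself. Any split of that rise between N and S fits the data, including complete blockade. Unlit periods cannot separate the terms.

We therefore need drugged GFP mice, completing four conditions with matched illumination and exposure history. Compare N(drug) with N(vehicle) first, since too little is known to predict their difference. Subtraction then gives

S(t) = mean Δ(opsin, t) − mean Δ(GFP, t).

Survival requires a confidence interval for S(drug) above zero, while a wide interval spanning zero settles nothing. Attenuation is tested by S(drug) − S(vehicle), the group × drug × phase interaction, so use pilot variability to size the groups for that contrast.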